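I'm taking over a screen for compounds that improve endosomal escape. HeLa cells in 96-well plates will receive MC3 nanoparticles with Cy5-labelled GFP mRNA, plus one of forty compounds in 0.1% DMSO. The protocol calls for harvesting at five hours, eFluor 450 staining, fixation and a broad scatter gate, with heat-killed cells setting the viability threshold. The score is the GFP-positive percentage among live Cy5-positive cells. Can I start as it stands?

My score is a ratio, and the treatments could change who belongs in its denominator. A viability test that recognises thoroughly killed cells need not recognise subtler injury, so unrecognised damage can move the score with no change in the process of interest.

Here, a compound that merely protects cells could look like an escape enhancer. A true enhancer that adds some damage could be discarded.

The particles alone can generate a low-forward-scatter population within hours, which takes up nearly the usual cargo but barely expresses it. At 1:2,500, eFluor 450 identifies only about half of these cells, perhaps because it penetrates their membranes differently. Propidium iodide and Annexin V identify practically all. Heat-killed controls cannot expose that gap.

So I need a pilot on particle-treated cells first. I'll back-gate Cy5-positive, GFP-negative events onto scatter, and stain unfixed aliquots with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing buffer. After 15–30 minutes in the dark, I'll dilute and acquire without washing. Unless the fixable dye agrees, I'll screen unfixed, scoring only stain-negative cells in the main population. Every compound will have its damaged fraction listed beside its score.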